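A hasty reader of stained brain sections might decide that the enzyme glucocerebrosidase is unaffected in progranulin-related dementia. In fact, its mature form declines while an incompletely processed form builds up, and an antibody that binds both reports little difference. An antibody selective for the mature form exposes the loss.

Any assay that accepts several forms of a molecule can be similarly blind to a large change in one of them.

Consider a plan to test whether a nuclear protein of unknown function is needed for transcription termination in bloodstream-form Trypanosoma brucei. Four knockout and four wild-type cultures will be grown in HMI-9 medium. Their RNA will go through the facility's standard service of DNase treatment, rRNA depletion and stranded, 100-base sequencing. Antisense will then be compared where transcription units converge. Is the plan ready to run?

The depleted library, like the less selective antibody, accepts more than one form, so a plentiful form can obscure a rare one. Here the forms are antisense RNAs with and without poly(A) tails. Neither need fall as the other rises, since a large constant pool is enough to drag the ratio towards one. A defective mutant could be passed as normal.

The plan needs a second preparation. Wild-type antisense is 10–100 times higher after depletion than after poly(A) selection, which probably accounts for depletion missing the termination-site peaks of cells lacking base J, a modified thymine. Simply switching methods would create another gap, because deleting the histone variant H4v raises antisense about 1.6- to 2-fold across whole units in depleted libraries and scarcely at all in selected ones.

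Divide each of the eight samples between stranded oligo(dT)-selected and stranded, random-primed, depleted libraries. Compare knockout with wild type within each type. Where possible, include a J-null line as the positive control for selection and an H4v knockout for depletion.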